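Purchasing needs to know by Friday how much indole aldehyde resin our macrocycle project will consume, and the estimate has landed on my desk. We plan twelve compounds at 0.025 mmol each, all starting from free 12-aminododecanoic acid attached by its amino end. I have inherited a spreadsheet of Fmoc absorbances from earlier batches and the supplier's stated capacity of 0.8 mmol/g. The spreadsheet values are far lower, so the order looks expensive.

The order is 0.30 mmol divided by the loading we actually achieve, so I should settle the attachment chemistry first. This barely soluble compound can undergo reductive amination directly in 3:2 acetic acid/methanol. If I dehydrate that mixture with trimethyl orthoformate, as the acidity tempts me to, we could need roughly three times as much resin as with 3 Å sieves. That factor is too lightly established to budget on, so I will measure a pilot batch.

For 150 mg of resin, I need 5 g of sieve pellets, 5 mL of dry methanol and 2.4 mmol of amino acid predissolved in 7.5 mL of glacial acetic acid. These shake together at 37 °C for 18 hours. The pellets come out before I add 3.6 mmol of NaBH3CN in 2.5 mL of dry methanol. Reduction takes 18 hours at room temperature, with hood venting for hydrogen and HCN, and leaves cyanide waste.

I will wash away all dust, install Fmoc and assay a dried sample. That loading sets the order, although every later batch needs its own measurement.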